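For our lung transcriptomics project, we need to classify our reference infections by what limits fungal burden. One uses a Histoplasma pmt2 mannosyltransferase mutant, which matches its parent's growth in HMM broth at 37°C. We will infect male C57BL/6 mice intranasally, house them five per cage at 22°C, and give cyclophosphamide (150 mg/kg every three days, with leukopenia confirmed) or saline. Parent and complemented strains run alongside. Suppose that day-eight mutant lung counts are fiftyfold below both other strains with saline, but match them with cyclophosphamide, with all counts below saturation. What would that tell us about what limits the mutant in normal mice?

We would be tempted to file this mutant under leukocyte control, so let's see what else could produce those counts. A stray mutation is unlikely, because complementation restores the burden. The strains could converge simply by hitting a ceiling in suppressed lungs, but our counts are below saturation. Poor inoculum viability or a fixed nutritional defect should handicap the mutant in both arms, so neither readily explains a complete rescue.

The harder issue is that cyclophosphamide, by depleting leukocytes, also weakens the cytokine response that drives fever. Repeated doses this large can make mice eat less and lose weight, and at 22°C they are already spending energy to stay warm. Huddling five to a cage helps, but does not guarantee equal core temperatures. Our saline animals could therefore be warmer than our treated animals for much of the infection, and confirming leukopenia tells us nothing about that.

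For this mutant, the difference could matter. Pmt2 mannosylates wall and secreted proteins, and fungi with compromised walls often tolerate heat poorly. Normal growth at 37°C does not establish normal growth at 38.5 or 39°C. Fiftyfold is fewer than six doublings over eight days, which a temperature-sensitive strain could plausibly lose without being any easier for leukocytes to kill. Cooler mice would then rescue it, and the complemented strain would behave exactly as described under either explanation.

We can be fairly sure, then, that something cyclophosphamide removes is limiting the mutant, but we cannot yet say whether that is direct immune attack or body heat. Heat is only a risk at this stage, though one serious enough to mislabel a transcriptomic reference. We'll leave the mechanism unassigned while we record core temperatures in both infected arms, day and night, and compare all three strains in HMM across the measured range. If the mutant keeps pace at the temperatures our saline mice reach, we can reasonably classify it as immune-restricted.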